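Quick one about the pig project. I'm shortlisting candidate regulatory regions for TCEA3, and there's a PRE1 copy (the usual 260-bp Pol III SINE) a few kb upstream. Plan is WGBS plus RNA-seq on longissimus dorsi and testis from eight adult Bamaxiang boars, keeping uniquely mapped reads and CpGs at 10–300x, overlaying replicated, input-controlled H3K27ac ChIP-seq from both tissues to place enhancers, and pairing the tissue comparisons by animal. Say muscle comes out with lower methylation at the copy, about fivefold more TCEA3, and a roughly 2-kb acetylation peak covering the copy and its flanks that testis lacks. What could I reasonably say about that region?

Let's follow each signal from the tissue to the number. The DNA comes from muscle nuclei on one side and mostly germ cells on the other, so we are comparing quite different cell populations. Bisulfite turns unmethylated cytosines into bases read as thymine, making PRE1 copies harder to distinguish, and unique mapping discards ambiguous reads. Could we lose our copy there? At only 260 bp, it can be anchored by fragments reaching into unique flanks. We may lose some central CpGs at the coverage filter, but those remaining should report this locus.

For chromatin, we fragment, pull down acetylated nucleosomes and map their DNA. Could the acetylation merely reflect Pol III transcription of PRE1 itself? Active Pol III genes can have acetylated neighbours, but our element is only one or two nucleosomes long, while the peak spans roughly ten. Fragment size blurs the edges by a few hundred bases, well short of 2 kb. Most SINE copies are also silent or weakly transcribed, so this one would have to be exceptional to create the whole domain. Replicated enrichment over input in the unique flanks fits a regulatory region much better.

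On the RNA side, short PRE1 transcripts would largely be lost in library preparation or mapping, and any survivors wouldn't count towards TCEA3 exons several kilobases away. The fivefold difference therefore belongs to the gene.

We can reasonably call this a candidate TCEA3 enhancer, active in muscle relative to testis, containing a PRE1 copy whose lower methylation accompanies acetylation and higher expression. It deserves a place on the shortlist. We haven't shown that the region controls TCEA3, that PRE1 supplies the activity, or that demethylation causes it. CRISPR interference in pig muscle cells would test the gene link, and deleting just the copy would test its contribution.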